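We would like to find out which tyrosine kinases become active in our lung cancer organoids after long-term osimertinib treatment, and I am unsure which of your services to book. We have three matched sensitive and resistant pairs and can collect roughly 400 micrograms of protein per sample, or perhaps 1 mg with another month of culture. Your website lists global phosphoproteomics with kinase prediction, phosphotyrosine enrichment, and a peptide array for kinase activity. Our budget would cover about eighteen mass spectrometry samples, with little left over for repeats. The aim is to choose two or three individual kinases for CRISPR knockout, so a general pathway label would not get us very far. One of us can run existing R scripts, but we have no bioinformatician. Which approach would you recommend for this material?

Book phosphotyrosine enrichment, and take the extra month to reach 1 mg. Phosphotyrosine makes up only about 1% of phosphosites, so input matters, and enrichment can measure activation sites on the kinases themselves, giving you individual names for CRISPR.

Use the eighteen samples for three independent cultures of each of your six lines. Keep resistant organoids on osimertinib and give sensitive ones the same dose for about 24 hours, so drug exposure doesn't masquerade as resistance. Remove the matrix quickly in the cold with vanadate present, and save some lysate for blots.

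If you can't wait, ask about TMT labelling 400 micrograms per sample and pooling before enrichment, which improves sensitivity but compresses ratios. Global phosphoproteomics is better for downstream serine/threonine pathways. The peptide array suits scarce material, but like kinase prediction, it relies on shared substrates and separates related kinases poorly.

Request a normalised site table and statistics in the quote, or use a limma script to compare within each pair. Prioritise kinases with increased activation sites and supporting substrates, without requiring all three pairs to agree, since resistance mechanisms differ. Check that the peptides are unique, particularly for the SRC family, and confirm by blot before ordering guides.

While the cultures expand, test for EGFR C797S and MET or ERBB2 amplification, which could explain a pair outright.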